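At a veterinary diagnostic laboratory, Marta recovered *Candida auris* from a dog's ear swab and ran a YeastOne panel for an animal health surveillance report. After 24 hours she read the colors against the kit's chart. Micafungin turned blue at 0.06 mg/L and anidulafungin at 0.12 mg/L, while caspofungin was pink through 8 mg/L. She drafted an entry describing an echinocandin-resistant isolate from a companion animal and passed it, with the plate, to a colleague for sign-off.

Caspofungin is off scale while the other two echinocandins are low, and that mismatch should hold up the entry. An *FKS1* mutation would usually raise those MICs too. The indicator responds to metabolism, and wild-type *C. auris* can keep an entire caspofungin row pink although the drug has checked its growth.

Marta should put the plate over a magnifying mirror now and compare each caspofungin well bottom with the drug-free well. The MIC is the lowest concentration at which growth is reduced by about half, however pink the liquid. An off-scale result stands only if there is no such well. She should state which endpoint she used.

Her micafungin and anidulafungin color readings should stay as they are. Neither exceeds 0.25 mg/L, the screening level for suspecting a mutation, so the panel does not support her claim of resistance.

This reading is off-label and has little validation behind it. For an unusual animal isolate, she can check the conclusion with reference broth microdilution and *FKS1* sequencing before submitting it.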